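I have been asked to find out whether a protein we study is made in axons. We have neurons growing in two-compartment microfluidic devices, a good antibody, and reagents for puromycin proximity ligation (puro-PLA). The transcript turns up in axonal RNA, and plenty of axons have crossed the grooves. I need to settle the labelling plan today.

The usual plan is to pulse the whole device briefly and trust distance to exclude somatic products. But puromycin given only to cell bodies can produce axonal puncta across 750 µm within 15 minutes. That takes just 0.83 µm/s, which fast transport can manage. Inhibiting translation everywhere would silence both sources and tell me nothing about origin.

So I will give puromycin only to axons (A) and check that their cell bodies stay dark. Sister devices get it only on the somatic side, where I expect bright somata and will count any axonal puncta (S). For background (B), I will pretreat axons with a translation inhibitor before axonal labelling. Every pulse must be identical, with less fluid on the treated side to oppose leakage, and immediate fixation.

I will count puncta per tubulin-positive area at matched distances across independent cultures. A above B with unlabelled somata supports local synthesis, more strongly if A also exceeds S. Evidence for crossover is limited to one membrane protein, so S will tell me whether mine behaves similarly.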